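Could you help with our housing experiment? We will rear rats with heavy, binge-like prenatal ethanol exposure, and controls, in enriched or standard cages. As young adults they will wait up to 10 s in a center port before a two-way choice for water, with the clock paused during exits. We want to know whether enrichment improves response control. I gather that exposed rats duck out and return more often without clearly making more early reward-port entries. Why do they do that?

The cause is unsettled. They may be abandoning impulsive responses, or they may just be restless or unsteady. The excess itself is real and clearest on long holds, so entries alone would overlook the very difference you hope enrichment will reduce.

Excluding correction trials, score pre-cue exits and returns without a reward-port visit per trial. Describe any reduction as fewer hold breaks, adding video or activity monitoring if you want to argue for reduced impulsivity. Make hold breaks and premature entries separate main outcomes, and test the exposure-by-housing interaction on each, accounting for litter.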